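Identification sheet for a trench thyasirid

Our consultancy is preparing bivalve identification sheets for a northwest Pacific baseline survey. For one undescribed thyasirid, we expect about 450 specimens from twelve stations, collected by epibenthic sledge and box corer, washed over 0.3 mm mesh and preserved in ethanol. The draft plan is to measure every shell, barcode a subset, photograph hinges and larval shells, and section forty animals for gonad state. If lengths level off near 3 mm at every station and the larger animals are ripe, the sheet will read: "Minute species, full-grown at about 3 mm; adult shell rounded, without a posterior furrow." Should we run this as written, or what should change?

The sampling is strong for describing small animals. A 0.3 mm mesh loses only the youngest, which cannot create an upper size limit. That does not establish that the largest animals ever reach the sieve. Would this gear collect them if they existed? A sledge skims the surface, while a box corer takes a small patch to a limited depth. Thyasirids burrow, so larger individuals could lie below the sediment processed, or be too sparse or clumped to fall within a core. Even twelve cores of a quarter square metre each could not exclude about one large animal per square metre. Every station shares these limits, so agreement among them adds little.

Ripeness does not close the gap, since many bivalves breed well before growth ends, and outline and posterior folding can change with size. Barcodes, hinges and larval shells can link stages only once both have been caught. Many deep-sea thyasirids really are minute, but these samples could look the same either way.

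Run the laboratory work, but write: "To about 3 mm in the material examined, ripe at that size, rounded and without a posterior furrow. Larger, differently shaped individuals may have escaped the sledge and box corer; full-grown size and form are unconfirmed."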